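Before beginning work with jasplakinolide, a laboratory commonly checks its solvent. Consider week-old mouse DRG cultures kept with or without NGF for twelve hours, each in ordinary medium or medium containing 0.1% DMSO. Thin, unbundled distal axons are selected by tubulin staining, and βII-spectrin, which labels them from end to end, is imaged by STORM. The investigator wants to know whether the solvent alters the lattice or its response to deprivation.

Compare the four groups by their usual autocorrelation amplitude. This single measure is adequate whenever spectrin is present throughout the sampled axons and only its arrangement is in question.

It becomes inadequate when a treatment also removes spectrin locally. Jasplakinolide at 10 µM does so, leaving empty stretches among well-ordered ones, and late degeneration can create gaps too. Coverage then requires its own measurement. The cultures described here have met only solvent, were fixed early, and are labeled continuously, so a weak amplitude can be read directly as poor order.

To obtain the amplitude, count localizations in 10 nm bins along the axon. Divide the profile into adjoining lengths of 1,900 nm, autocorrelate each, and form one mean curve per axon. The score is the height of the peak near 190 nm above the trough near 95 nm.

Deprivation should lower this score. Estimate the solvent's effect within each NGF condition, with confidence intervals based on independent cultures, and judge whether it is small beside the effect of deprivation.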